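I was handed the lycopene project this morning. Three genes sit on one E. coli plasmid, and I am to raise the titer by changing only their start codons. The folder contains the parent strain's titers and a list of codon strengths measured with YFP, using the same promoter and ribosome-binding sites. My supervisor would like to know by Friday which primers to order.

The list is tempting, but it describes YFP. On each of my genes, those strengths could shift severalfold and change order, canonical starts included. Matching upstream parts won't prevent that.

I'll order primers with N at all three start positions of each gene, assemble by Golden Gate, and check the pool's evenness by sequencing. I needn't see all 262,144 combinations: if 1% are good, 300 colonies give 95% odds of catching one. I'll pick red colonies, measure lycopene and biomass against the parent, then sequence, rebuild and retest the best, whatever their codons.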